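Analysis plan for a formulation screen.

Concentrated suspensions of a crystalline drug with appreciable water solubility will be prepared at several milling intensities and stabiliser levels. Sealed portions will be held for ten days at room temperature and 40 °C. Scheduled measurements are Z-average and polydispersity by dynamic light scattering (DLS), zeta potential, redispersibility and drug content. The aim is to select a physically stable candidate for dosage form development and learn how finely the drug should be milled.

The primary outcome will be the presence of needles longer than 2 µm under an optical microscope. The scheduled measurements cannot establish stability, because sparse crystals can escape DLS, surface charge and redispersibility concern aggregation and caking, and assay counts drug of any size.

Redispersed, undiluted samples will be photographed at 200× and 500× over a fixed number of fields, without letting slides dry. Batches with needles when fresh will be recorded as initial failures and excluded from the storage analysis. The rest will be re-examined on day ten. DLS samples will be diluted with drug-saturated solution filtered at 0.1 µm.

Only needle-free batches will be ranked. Small size will earn no automatic preference, since finer particles dissolve more readily and feed crystal growth, especially with warming.

If enough batches pass and fail, we will fit ln[p/(1−p)] = a + bd separately for each condition, where p is needle probability and d is initial diameter. We will report the midpoint, −a/b, with its uncertainty. Negative b indicates that finer batches are riskier.

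The selection will be confirmed in independent preparations and the final vehicle, without claiming shelf life.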